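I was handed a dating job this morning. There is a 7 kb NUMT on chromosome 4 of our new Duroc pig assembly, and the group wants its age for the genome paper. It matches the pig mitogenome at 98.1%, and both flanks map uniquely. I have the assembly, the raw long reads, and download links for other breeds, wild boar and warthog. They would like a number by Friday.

The flanks tell me where it is, but what vouches for the interior? Mitochondrial reads may have overwritten it during assembly. That mechanism is only inferred, and most loci are fine, but a true identity near 90% would make this roughly five times older.

So I will first pull the same locus from the other genomes, using its flanks, and align each copy to one doubled mitogenome. If the identities agree, I can date it. If ours is several points higher, I will rebuild it from our flank-anchored raw reads. Until then, nobody gets a date.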